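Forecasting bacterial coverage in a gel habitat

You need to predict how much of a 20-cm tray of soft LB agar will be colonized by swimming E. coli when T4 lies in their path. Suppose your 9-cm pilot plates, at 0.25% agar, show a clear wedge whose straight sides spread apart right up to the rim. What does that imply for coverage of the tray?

Extending those sides would probably underestimate coverage. Such wedges typically close, leaving a slender infection traveling with the front.

1. Repeat on 24-cm plates, starting cells near a corner with phage 2 cm ahead, to allow room for closure.
2. Include a phage-free control and doses from a few to at least 10,000 plaque-forming units, since low doses can miss transport.
3. Image for about 48 hours, because rejoining can take about 30.
4. Base the forecast on the measured outline. If it is still widening, predict nothing beyond the distance observed.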